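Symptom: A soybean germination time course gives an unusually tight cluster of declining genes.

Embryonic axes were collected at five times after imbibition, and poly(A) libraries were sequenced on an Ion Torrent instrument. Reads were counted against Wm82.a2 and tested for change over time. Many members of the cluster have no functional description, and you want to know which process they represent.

Most people first tighten the P-value, fold-change or abundance cutoff. That can leave the cluster intact, because Wm82.a2 annotates dozens of ribosomal DNA segments as genes, and all decline together when later libraries contain less residual rRNA.

Instead, search the transcripts against nuclear and organellar rRNAs, flagging matches of about 90% identity over 100 bases. This threshold is untested, so inspect borderline cases. Report rising and falling totals with and without flagged models, which can supply a third of one direction. Then exclude them, renormalize, retest and recluster before naming a process.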